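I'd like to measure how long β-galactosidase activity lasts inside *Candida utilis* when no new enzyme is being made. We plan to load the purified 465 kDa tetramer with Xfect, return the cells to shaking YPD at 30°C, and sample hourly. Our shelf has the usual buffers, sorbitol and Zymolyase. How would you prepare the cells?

You have a bulky cargo and a barrier in its way, which invites clearing a path. But size alone doesn't establish what a carrier can deliver, whereas dismantling a protective layer has costs whether or not it helps. Here, digesting the wall would give you fragile spheroplasts, and any that burst during the chase would make the enzyme seem shorter-lived.

As it happens, Xfect gets this tetramer into intact *C. utilis* about as well as into spheroplasts. Nobody knows how, but you can leave the wall on and attend to buffer and growth phase.

Harvest early-log YPD cultures below OD600 1, wash, and resuspend at 4 × 10⁷ cells per mL in salt-free 10 mM MES, pH 6.0. Expect roughly two and a half times the activity of the standard PBS procedure. Complex 4–5 µg of enzyme with Xfect for 30 minutes, incubate with the cells for an hour, and wash with PBS. Trypsinize each sample before lysis to remove surface enzyme.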